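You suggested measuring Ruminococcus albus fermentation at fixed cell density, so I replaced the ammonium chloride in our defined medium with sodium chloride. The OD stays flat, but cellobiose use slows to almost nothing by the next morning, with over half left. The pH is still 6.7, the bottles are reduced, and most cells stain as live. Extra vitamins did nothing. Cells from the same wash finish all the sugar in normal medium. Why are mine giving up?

Most likely nitrogen starvation is stopping fermentation as well as growth. Ammonia is the main nitrogen source for R. albus, and without it ATP demand falls and enzyme replacement is restricted, even though cells stain as live. Some glycolytic enzymes may also need ammonium as an activator. My suggestion needed that caveat.

1. Confirm it by splitting a stalled culture anaerobically and adding about 5 mM ammonium chloride to one half and sodium chloride to the other. Renewed cellobiose use points to nitrogen starvation. If neither recovers, try complete medium to see whether the cells are still viable.
2. For fixed density, use a short assay. Resuspend mid-exponential cells at an OD of about 2 to 5 in warm, reduced, nitrogen-free medium with 5 to 10 mM cellobiose. Sample every 15 to 30 minutes for two to four hours, check pH, and use only the linear portion, normalized to protein.
3. For longer runs, try keeping the ammonium and limiting sulfur. Replace bulk sulfates with chlorides, omit sulfide, cut cysteine to 0.01 g/L, and deoxygenate carefully. Allow about one doubling, then measure rates by time interval, since they can fall. This is a Clostridium thermocellum recipe, so check that R. albus plateaus and keeps fermenting.
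4. Otherwise, use an ammonium-limited chemostat, starting near 0.05 to 0.1 per hour. More simply, use normal medium and divide sugar consumed by the area under the biomass curve.

Measure glucose and products too, because cellobiose can be cleaved without being fully fermented, or stored as polysaccharide. Base rates and yields on moles of cellobiose consumed minus half the moles of glucose released. Resting cells may also give different product ratios from growing ones.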